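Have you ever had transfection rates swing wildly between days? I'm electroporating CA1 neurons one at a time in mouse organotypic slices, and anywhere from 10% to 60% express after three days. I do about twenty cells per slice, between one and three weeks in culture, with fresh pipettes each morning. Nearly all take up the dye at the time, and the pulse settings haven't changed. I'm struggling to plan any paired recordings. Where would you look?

I have no bench history of my own, but such swings are common, and I'd look first at slice age and health. One to three weeks is a wide window, over which glia cover the surface and clean contacts get harder. Dye uptake only shows that the membrane opened, not that plasmid entered or the cell survived.

Some of the spread is also chance. With twenty cells and a true rate of 35%, single slices will range from about 15% to 55%. Pool each day's slices, then plot the rates against culture age and batch. If whole days still differ, consider these in order:

- Cells may be dying afterwards. Stick to a narrow window, say 7 to 10 days in vitro, and use only translucent slices with clear layers. Keep time outside the incubator under about 20 minutes, and check the bath's pH and osmolarity.
- The DNA solution may vary, since dye passes through tips that hold back aggregated plasmid. Use single-use aliquots of one endotoxin-free prep, at about 20 to 50 ng/µl, and spin the mix before filling.
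- Tips and contacts may differ, so identical settings give different doses. Keep resistance within a narrow band, such as 8 to 12 MΩ, pulse at a consistent rise, and replace the pipette every slice or whenever it clogs. Rechloride the wires regularly too.

The quickest test is to include a fluorescent dextran, photograph the filled cells and recount them the next day and on day three. Missing or beaded cells indicate damage, so shorten handling and lower the voltage a little. Healthy cells that don't express point to the DNA or its delivery. Running a trusted CAG or synapsin reporter in sister slices will show whether your construct is responsible.

Meanwhile, prepare twice the slices you need and screen them the day before recording. If your pairs are one transfected cell and an untransfected neighbour, even 10% gives about two chances per slice.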